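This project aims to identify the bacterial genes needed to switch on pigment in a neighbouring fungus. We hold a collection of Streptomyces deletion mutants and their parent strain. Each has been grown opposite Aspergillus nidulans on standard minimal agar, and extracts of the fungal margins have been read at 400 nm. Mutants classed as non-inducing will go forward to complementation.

The existing readings will not be used to classify mutants. Minimal agar supports dense mycelium that responds faintly, possibly through a shortage of inducer per cell, so dispensable genes could appear essential for induction.

Classification will use new plates that keep the fungus sparse. The base will be buffered salts agar without added carbon or nitrogen. Two 15 mm wells will supply the food, with Aspergillus minimal agar for the fungus and M79 agar for the bacterium. Since support for this design is qualitative and limited to one pairing, we will first find a spacing at which our parent strain induces colour before contact.

After about seven days at 30°C, we will extract 1 cm squares of thin mycelium. The response will be near-side minus far-side absorbance at 400 nm, checked against orsellinic and lecanoric acid by LC-MS.

A batch will count only if the parent induces and fungus-only plates remain uncoloured. Weak batches will be repeated at lower fungal density. Only mutants that grow normally and repeatedly fail to induce will proceed to complementation.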